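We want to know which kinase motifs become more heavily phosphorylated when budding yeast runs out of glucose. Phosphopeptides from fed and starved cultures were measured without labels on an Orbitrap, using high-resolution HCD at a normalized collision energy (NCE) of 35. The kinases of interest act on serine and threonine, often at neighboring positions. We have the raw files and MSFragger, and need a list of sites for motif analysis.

A motif requires a site, and a site requires an identified spectrum, so start from what the instrument records.

A peptide of mass M with n phosphates weighs M + 79.96633n. At NCE 35, most phosphates depart during fragmentation. Losing phosphoric acid leaves 79.96633 − 97.97689 = −18.01056, so fragments look mainly unmodified or dehydrated.

It follows that identification needs only the total precursor shift, however many phosphates contribute. Use labile offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, with delta mass localization and a −18.01056 fragment remainder.

It also follows that variable phosphate should be removed, since it predicts fragments that are largely missing. Offsets alone should match about 15% more spectra than both together, an advantage that vanishes around NCE 25. The extra candidates may raise the score cutoff, though that is untested.

Finally, a sum cannot specify several positions. After Percolator validation at 1% FDR, localize with PTMProphet in lability mode, omitting the phosphoric acid neutral loss. Build motifs only from confident sites, because extra matches do not guarantee correct positions.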